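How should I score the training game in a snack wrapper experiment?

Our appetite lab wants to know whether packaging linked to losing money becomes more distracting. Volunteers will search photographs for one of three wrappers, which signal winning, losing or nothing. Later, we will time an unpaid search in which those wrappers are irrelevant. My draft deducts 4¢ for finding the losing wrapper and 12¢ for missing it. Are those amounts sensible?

Best answer: Finding that wrapper saves 8¢, so any later distraction could reflect reward. Score errors and timeouts as zero for every wrapper. Make correct responses to the losing one cost 10¢ on 80% of trials and earn 10¢ otherwise. Reverse those odds for the winner, and pay nothing for neutral. Say only that money can be won or lost. People largely keep responding, though you should pilot this with photographs. To equalize practice, always show the wrapper with the fewest correct responses. Afterward, ask what determined payment, since deliberate skipping predicts distraction especially among those who noticed.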